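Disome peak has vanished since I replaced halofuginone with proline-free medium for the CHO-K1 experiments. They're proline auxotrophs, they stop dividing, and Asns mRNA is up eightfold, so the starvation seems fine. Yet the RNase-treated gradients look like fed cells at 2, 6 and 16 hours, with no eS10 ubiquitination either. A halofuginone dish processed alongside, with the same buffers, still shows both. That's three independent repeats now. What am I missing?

My best bet is that proline withdrawal lowers ribosome traffic too far for collisions to persist. GCN2 activation and mTORC1 inhibition both reduce initiation, so ribosomes can pause without another arriving behind. Halofuginone blocks charging abruptly while amino acids remain plentiful, which tends to keep mTORC1 active. Your 2 hour sample may also miss an early burst.

Alternatively, prolyl-tRNA stays mostly charged, supplied by protein turnover or serum. Growth arrest and Asns induction don't require severe stalling. Use dialysed serum if you aren't already, and wash twice.

Next, sample at 15, 30, 60 and 120 minutes, with and without 200 nM ISRIB to restore initiation. Include fed cells with ISRIB, and give one starved dish your usual halofuginone for the final 15 minutes. Save undigested lysate for polysome profiles, and avoid cycloheximide pretreatment.

Collapsed polysomes, with disomes restored by ISRIB, point to low traffic, as does halofuginone failing in starved cells. If polysomes persist and halofuginone still works, residual proline is likelier, and bafilomycin can reduce the lysosomal supply. ISRIB fails under strong stress and won't restore mTORC1, so try a GCN2 inhibitor if polysomes stay low.

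If that is still inconclusive, measure prolyl-tRNA charging by acid-urea northern or periodate qPCR. Ribosome profiling can then reveal proline pauses that never produce collisions.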